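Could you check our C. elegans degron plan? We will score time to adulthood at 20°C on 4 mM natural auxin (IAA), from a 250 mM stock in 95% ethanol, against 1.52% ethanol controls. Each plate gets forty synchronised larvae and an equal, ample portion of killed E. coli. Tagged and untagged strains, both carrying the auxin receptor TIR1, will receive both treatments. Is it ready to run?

Most people would ask whether so much auxin itself delays worms, but your untagged strain will reveal that.

I looked harder at the food, which sits on the treated medium. When a treatment also cuts rations, hunger gets counted as its effect. At 4 mM, lawns grow less well on ethanol-dissolved IAA or naphthaleneacetic acid than on the latter's water-dissolved potassium salt, K-NAA, for unknown reasons. Form and solvent therefore matter, and swapping acids is no cure.

That problem requires bacteria that multiply on the plate. Yours are dead and equally portioned, so there is no growth to inhibit, and no reason to change stocks for the lawn's sake. Your ethanol control is also correctly matched.

Run it as written. Should the delay be weak or absent, pilot K-NAA beside IAA with solvent and untagged controls before believing it, since their phenotypes can differ and neither is consistently better.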